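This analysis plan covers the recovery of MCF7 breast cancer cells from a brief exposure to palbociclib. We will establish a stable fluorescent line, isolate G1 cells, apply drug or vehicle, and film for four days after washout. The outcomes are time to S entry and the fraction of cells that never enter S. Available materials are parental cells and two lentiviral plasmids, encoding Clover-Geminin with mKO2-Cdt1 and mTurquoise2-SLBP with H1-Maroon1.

H1-Maroon1 will be deleted before packaging, and the junction sequenced. Stable expression of this histone fusion can impair U2OS proliferation. The evidence is limited and does not establish harm in MCF7, but neither outcome requires a condensation marker, and the remaining reporters resolve G1, S and G2. We will add neomycin resistance to the SLBP vector and hygromycin resistance to its partner, then select at doses set by kill curves.

The starting population will be sorted from asynchronous cultures at least 48 hours after splitting. On a plot of Geminin against SLBP, colored by Cdt1, G1 will be defined by low Geminin, moderate SLBP and modest Cdt1. Geminin-low cells with the highest Cdt1 and SLBP will be excluded. They are often already quiescent or senescent, so a conventional gate would inflate the fraction that fails to recover. We will locate the boundary in a parallel culture using low Ki67, high p21 and enlarged nuclei.

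Before analyzing drug effects, we will check growth against parental MCF7, verify gates by DNA content and complete a four-day vehicle pilot.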